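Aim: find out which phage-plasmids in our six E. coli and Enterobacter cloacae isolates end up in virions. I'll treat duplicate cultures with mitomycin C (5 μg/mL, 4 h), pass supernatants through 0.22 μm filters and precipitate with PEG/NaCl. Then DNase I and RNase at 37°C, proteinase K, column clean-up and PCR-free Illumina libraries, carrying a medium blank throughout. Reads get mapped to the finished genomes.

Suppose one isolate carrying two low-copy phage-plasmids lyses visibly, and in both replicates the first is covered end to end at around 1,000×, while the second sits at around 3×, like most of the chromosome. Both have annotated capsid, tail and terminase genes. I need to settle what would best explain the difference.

The chromosome gives you a useful internal baseline. Its 3× coverage represents DNA that escaped digestion or was occasionally packaged by mistake, and a low-copy plasmid carried along in the same way should land at about that depth. Your second element therefore shows no enrichment, while the first is enriched roughly 300-fold.

One possibility is that the first merely replicated after induction and its free DNA survived the DNase. That would require hundreds of copies per chromosome with almost none packaged. Induced replication can be substantial, but DNase strongly favours encapsidated DNA, and the visible lysis, structural genes and reproducible end-to-end coverage make packaging much the simpler explanation. A pac-type coverage gradient or defined termini in your existing reads would add support.

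Another is that the second made virions which you lost during preparation. Ordinary tailed phages pass a 0.22 μm filter and precipitate with PEG/NaCl, and the first element shows that the procedure worked in the same tube. Recovery might differ severalfold between phages, but hiding comparable production would take a selective loss of several hundredfold in both replicates. Nothing here suggests particles that large or fragile.

The best explanation is that the first phage-plasmid was induced and packaged, while the second produced no detectable DNA-containing virions under these conditions, its 3× being background. Annotated capsid, tail and terminase genes don't guarantee productive induction. Its repressor may not respond to the SOS signal, it may have a defect in an essential gene, or the first phage may outcompete it or lyse the cells before it finishes. These data don't separate those causes, so report it as not detectably packaged after mitomycin C, without calling it defective. If you need the cause, follow its intracellular copy number and late transcripts after induction, ideally also in a derivative cured of the first.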